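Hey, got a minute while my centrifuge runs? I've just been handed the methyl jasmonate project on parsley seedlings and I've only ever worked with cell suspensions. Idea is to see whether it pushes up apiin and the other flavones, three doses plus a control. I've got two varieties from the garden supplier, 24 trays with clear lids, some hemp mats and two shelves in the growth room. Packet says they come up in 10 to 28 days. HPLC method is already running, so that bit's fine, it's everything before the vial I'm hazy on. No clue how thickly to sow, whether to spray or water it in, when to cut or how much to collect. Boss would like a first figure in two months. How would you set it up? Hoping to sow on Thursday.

I'd run two varieties, four treatments and three trays of each, with one spray and one harvest. Parsley is slow, so expect to treat around week five or six.

1. Soak the seed overnight on Wednesday. Sow about two seeds per square centimetre on wet mats and keep at 20 to 22 °C.
2. Remove the lids after emergence, give 16 hours of light and water from below with half-strength nutrient solution, since hemp supplies almost nothing. Use toothpicks to mark seedlings that come up a week or more after the main flush.
3. Arrange three blocks, each holding all eight combinations in random order, and keep each block on one shelf.
4. At one or two true leaves, spray until evenly wet with 0, 0.1, 0.5 or 1 mM methyl jasmonate, all in 0.2% ethanol with 0.02% Tween 20.
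5. It's volatile, so spray outside the room, controls first, then tape the lids on for 24 hours and air the doses separately.
6. Cut four days later, pooling about 30 unmarked shoots from each tray's interior, aiming for at least 1 g. Each tray is one replicate. Count and bag the latecomers separately, since their phenolics may differ even at the same leaf stage. That's uncertain in parsley, so compare both groups in a few control and sprayed trays before combining them.
7. Weigh, freeze immediately, freeze-dry and grind. Sonicate 25 mg in 1 mL of 70% methanol, spin, repeat, combine and filter.

If stands are generous, sample on day seven too, in case the response is slow. Check that your HPLC method covers malonylapiin, which can exceed apiin and converts to it in warm extracts.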